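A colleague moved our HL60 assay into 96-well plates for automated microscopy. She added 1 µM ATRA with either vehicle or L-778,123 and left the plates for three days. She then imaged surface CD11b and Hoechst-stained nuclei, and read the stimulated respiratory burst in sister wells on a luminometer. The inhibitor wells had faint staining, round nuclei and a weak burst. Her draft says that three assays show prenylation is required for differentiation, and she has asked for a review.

These signals arise at the end of long cellular processes. CD11b must travel to the membrane, the oxidase must assemble, and the nucleus must change shape. Continuous L-778,123 impairs all three readouts in HL60 cells whose granulocytic genes are strongly induced, so their agreement does not support the draft's claim. Cell counts will not help, since the compound stops growth by itself.

She should repeat the experiment as follows.

1. Plate untreated, inhibitor-only, ATRA plus vehicle, and ATRA plus inhibitor wells, with enough cells for RNA and a viability check.
2. Add a second set of both ATRA conditions, and wash out both agents at 24 hours. A one-day pulse is sufficient at 5 µM ATRA. At her 1 µM dose, she must verify that the washed vehicle wells differentiate, and otherwise return ATRA to both sets of washed wells.
3. Run RT-qPCR for ITGAM, ITGB2 and JAML on Day 3. This is the deciding measurement. Ideally, include genes that ATRA represses or leaves alone.
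4. Confirm that the reference is stable, as ribosomal transcripts and RNA per cell decline with differentiation. Compute ΔCt as target Ct minus reference Ct, subtract the untreated ΔCt, and convert the result to 2^(−ΔΔCt).
5. Repeat the staining and luminometry on continuous and washed wells, scoring nuclear shape separately.

If the transcripts track the ATRA control and stand well above untreated and inhibitor-only wells, differentiation is proceeding. Washed cells should gain surface CD11b and a burst while keeping round nuclei. She needs both tests, because RNA cannot prove functional maturity and recovery alone could reflect a reversible block. She can claim a block only if viable cells fail to induce the genes.

There is no validated threshold, so partial effects must be weighed against variation between independent runs. Any mention of defective trafficking should be marked as an inference from one inhibitor in one line.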